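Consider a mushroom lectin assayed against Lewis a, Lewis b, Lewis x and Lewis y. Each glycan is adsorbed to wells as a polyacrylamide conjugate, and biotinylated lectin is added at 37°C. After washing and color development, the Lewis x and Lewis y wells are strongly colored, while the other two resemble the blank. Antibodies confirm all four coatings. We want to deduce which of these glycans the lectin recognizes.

Start with what produces the color. As a rough model below saturation, for glycan g, carrier c and temperature T,

signal = B(c,T) + k × N(g,c) × P(g,c) × F(g,T).

Here B is carrier background, k is detection gain, N is the amount of glycan coated, P describes how well its presentation suits the lectin, and F describes binding to suitably presented glycan at that lectin concentration.

Subtracting B leaves a product, which vanishes if any factor does. Antibody staining shows that N is above zero, but does not measure P for the lectin. Our two blanks therefore cannot distinguish poor recognition from poor presentation. The procedure follows from this.

1. Above all, vary P by testing every glycan on both polyacrylamide and human serum albumin. Repeating one conjugate only repeats its P. Flag glycans lacking a second form.
2. Record structure, spacer and loading, since each may affect P. Include precursor chains where possible.
3. Secure N by coating both forms together at about 10 µg/ml and verifying coating. Titrate the lectin and subtract each glycan-free carrier. Since N and P change between carriers, compare glycans only within one.
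4. Add a run at 4°C, because F may be too small to detect at 37°C.
5. Sample natural presentations with phenotyped secretor and nonsecretor saliva. These mixtures can only corroborate.
6. Establish specificity by preincubating with soluble conjugate, starting near 400 µg/ml, alongside a non-binding conjugate.

One reproducible, specific signal implies recognition, so report it with its carrier and temperature. Averaging discordant carriers would hide information, so show both as presentation-dependent binding. Only failure on both carriers at both temperatures, with working controls, warrants "no detectable binding." Single-carrier negatives and those contradicted by saliva remain unresolved.

Direct evidence on P is scant, and poor accessibility is only a suspected mechanism. The paired wells test whether the carrier matters here.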